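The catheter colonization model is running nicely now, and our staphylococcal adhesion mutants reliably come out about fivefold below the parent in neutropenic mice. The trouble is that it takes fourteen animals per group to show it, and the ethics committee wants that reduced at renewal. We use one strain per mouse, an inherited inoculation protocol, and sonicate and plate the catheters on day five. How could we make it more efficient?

I'd switch to a competition design, putting parent and mutant on the same catheter at 1:1. Each mouse becomes its own control, so much of the variation from surgery, inoculation and recovery cancels out. Fourteen per group for a fivefold effect suggests a standard deviation of about 0.6 log10. If the log competitive index has a standard deviation of 0.5, about seven mice give 80% power at a two-sided 5% level, compared with your current 28.

Keep the total dose unchanged at first, and distinguish the strains with an existing resistance marker or a neutral tag shown to have no fitness cost. Plate both inoculum and sonicate, divide the output ratio by the input ratio, and test the log values against zero with a one-sample t test.

Pilot this in five or six mice with a mutant you know well, because two things could spoil it. The parent may carry the mutant along in a shared biofilm, hiding the defect. Alternatively, if only a few cells found each population, the ratios will swing wildly. A few mice given tagged and untagged parent will reveal both that bottleneck and any marker cost.

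If mixing fails, keep separate groups and try to widen the gap or reduce the scatter. The inherited inoculation is the first place I'd look. In neutropenic mice, a generous dose may let a poor colonizer catch up as the parent nears a ceiling. That may not hold on your catheters, so pilot both strains at the usual dose and a tenfold lower one, in a few mice each. Adopt the lower dose only if the parent still colonizes reliably and the gap grows relative to the scatter, and confirm it in fresh animals. A tenfold gap with your current scatter needs about seven per group.

Cutting the standard deviation to 0.45 would by itself bring you to about eight per group. Standardize growth phase, disperse clumps, and deliver a fixed volume at a consistent position. Avoid precolonizing catheters if initial attachment in vivo is your question. Check sonication recovery on catheters colonized in vitro, and see whether your old counts vary by day or operator, in which case block on those. Testing several mutants against one concurrent parent group also saves animals, as can two catheters per mouse if the model is subcutaneous, though the mouse remains the experimental unit.

For the renewal, present a power calculation from your existing data, the pilot, and a commitment to reset group sizes from its results.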